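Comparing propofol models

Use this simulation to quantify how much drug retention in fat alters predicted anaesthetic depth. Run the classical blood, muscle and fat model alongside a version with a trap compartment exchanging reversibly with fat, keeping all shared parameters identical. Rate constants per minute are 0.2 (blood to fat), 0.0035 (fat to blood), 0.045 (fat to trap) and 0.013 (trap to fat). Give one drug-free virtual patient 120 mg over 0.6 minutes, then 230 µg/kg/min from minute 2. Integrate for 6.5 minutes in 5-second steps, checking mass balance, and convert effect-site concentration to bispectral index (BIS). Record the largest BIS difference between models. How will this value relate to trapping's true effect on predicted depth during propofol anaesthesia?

Let's follow the drug. It leaves blood for fat quickly, at the same rate constant in both models. Trapping then acts on a timescale of roughly 20 minutes, but the brain only notices through reduced return from fat, whose time constant is 1/0.0035, about 290 minutes. Is our window long enough?

By 6.5 minutes we might have roughly 10 mg trapped. That withholds only 0.035 mg/min from blood, against an infusion of about 16 mg/min for a 70 kg patient. Effect-site lag shrinks the difference further. Mass balance will pass, and five-second steps are adequate for these rates, but neither tells us whether we stopped too soon.

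Later, the trap approaches 0.045/0.013, or about 3.5 times the free fat content, expanding the reservoir about 4.5-fold. Over hours, classical fat returns substantial drug while the trapping version returns much less.

So we'll record a near-zero difference, roughly a tenth of a BIS point or less, which badly underestimates the effect during prolonged anaesthesia. The trap model should eventually predict lighter anaesthesia, plausibly by several points depending on clearance and the BIS curve, although both share the same ultimate steady state. We should simulate realistic infusions lasting one to eight hours, plus washout, and report the BIS difference over time and the time to waking.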